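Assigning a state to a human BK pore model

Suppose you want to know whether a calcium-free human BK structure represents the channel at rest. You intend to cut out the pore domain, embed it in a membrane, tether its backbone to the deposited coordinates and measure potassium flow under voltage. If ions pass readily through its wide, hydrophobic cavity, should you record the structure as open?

Tethered runs alone cannot support that label. In the Aplysia BK pore with CHARMM36m, backbone restraints give a presumed closed structure an open-like current, whereas release lets it compact, partly dry and lose about nine tenths of that current. Your human model needs its own check.

Equilibrate with restraints, then run a few 200 ns replicas with them and a few without. Add a known open structure, also released. Exclude lipids from all cavities using dummy atoms that weakly repel only tail carbons. Follow helix spacing and cavity water, and act on the outcome:

- If only the released calcium-free pore narrows and dries, while intact and lipid-free, restraints matter in your model, although this does not establish how the living channel closes. Measure and report currents for both the held and relaxed conformations.
- If the open control dries as well, search for lipid entry or collapse before interpreting either structure.
- If all remain wet, keep counting water, since brief runs or the force field can miss drying, and take your current from unrestrained simulations.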